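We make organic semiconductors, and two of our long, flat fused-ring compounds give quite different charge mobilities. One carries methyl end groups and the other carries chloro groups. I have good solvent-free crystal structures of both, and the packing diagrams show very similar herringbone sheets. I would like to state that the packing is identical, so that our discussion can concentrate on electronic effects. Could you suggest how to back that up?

Most people would run Mercury's default overlay and accept 15 matches out of 15. With long, flat molecules, however, all 15 can lie in one double layer, so differently stacked crystals can pass. A 3-D result from XPac is also insufficient alone, since it may involve only alternate molecules. You need both programs to account for the whole crystal.

1. Run XPac on the corresponding fused-ring atoms at default tolerances. Display the shared arrangement, or construct, and check that no molecules are skipped. Neither a low dissimilarity index nor a lack of solvent guarantees this.
2. In Mercury's Crystal Packing Similarity tool, allow molecular differences and request 30 molecules, with tolerances of 20% and 20°.
3. View the cluster edge-on, and enlarge it if it does not reach beyond a double layer. Inspect any near misses.
4. Compare the cells in a common setting, investigating any doubled axis.

Call the pair isostructural only if the construct is 3-D, includes every molecule, and is backed by a complete overlay. Report the index, match count, RMSD, atoms and tolerances. Otherwise, describe what is shared and keep packing among your possible explanations.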